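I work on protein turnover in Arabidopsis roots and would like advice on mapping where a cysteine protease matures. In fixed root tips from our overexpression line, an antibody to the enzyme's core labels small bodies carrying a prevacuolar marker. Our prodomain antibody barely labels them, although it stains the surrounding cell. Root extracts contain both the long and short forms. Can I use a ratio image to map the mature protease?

A ratio image shows where the prodomain is accessible. If folding or a partner covers it in those bodies, uncut protease will look mature, and your denatured extract cannot reveal that.

Begin by screening wild-type and empty-vector roots on reducing blots for material with the long form but no detectable short form. Fix, stain and image it alongside your line under identical conditions, using at least three independently grown batches.

Measure each stain's patchiness as 100 × standard deviation / mean in summed stacks of cytoplasm, leaving out nuclei. Add its 3D Pearson correlation with the prevacuolar marker. Then ask whether the antibodies still disagree in roots lacking the short form.

If they do, the ratio cannot map maturation. If every root processes the enzyme, it remains untested. Either way, say that the bodies could contain mature enzyme, concealed precursor or both. Disagreement found only with processing justifies confirmation by blotting purified bodies.

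This concern rests on indirect evidence from one animal cell background, so check a null mutant for off-target staining too.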